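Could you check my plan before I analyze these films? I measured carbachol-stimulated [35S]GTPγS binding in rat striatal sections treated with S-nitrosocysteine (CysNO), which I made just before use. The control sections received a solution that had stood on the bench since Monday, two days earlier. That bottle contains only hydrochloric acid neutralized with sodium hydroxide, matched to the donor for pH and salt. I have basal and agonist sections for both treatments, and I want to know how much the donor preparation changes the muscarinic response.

These images arise when activated receptors load G proteins with radioligand, so each response is agonist binding minus its own basal. An old control solution becomes a concern when it began as an S-nitrosothiol. CysNO aged in light and air can nearly abolish stimulated binding, probably through its breakdown products. Your bottle never held any donor, and two days on the bench leave it a salt solution. Use it as planned. Calculate percent of control as 100 × (CysNO agonist − CysNO basal) / (vehicle agonist − vehicle basal) for each animal.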